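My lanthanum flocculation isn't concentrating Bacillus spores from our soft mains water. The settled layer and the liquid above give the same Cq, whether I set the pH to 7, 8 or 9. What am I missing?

You are probably missing alkalinity. Around these pH values, lanthanum flocculation relies largely on precipitation with carbonate or phosphate, and soft water may have too little of either. Adjusting the pH with acid or hydroxide doesn't supply them.

Add sodium bicarbonate to 20 mM (1.68 g/L), then lanthanum chloride to 0.2 mM. Fine pH adjustment is unnecessary. Stir briskly for a minute and gently for 20 minutes, then settle for an hour.

Capture varies with the organism and water, so first compare jars of your non-autoclaved water spiked with your spores: no addition, 10 and 20 mM bicarbonate, and 0.2 mM phosphate, which gives very insoluble lanthanum phosphate. Side lighting against a dark background makes floc easier to see, but judge capture by qPCR of both layers. If it stays a fine haze, try 0.5 mM lanthanum or centrifuge at 3,000 g for 10 minutes. Complete capture into a tenth of the volume should bring the Cq about 3.3 cycles earlier than in the starting water.

If good floc settles but the Cq values still match, you may be measuring free DNA from the spore stock while the spores remain unbroken. Wash the stock three times and bead-beat your samples. Also run a tenfold dilution of the extract, since lanthanum carryover can inhibit PCR and hide enrichment.

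For clear mains water, a 0.22 µm membrane followed by bead beating is a dependable fallback.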